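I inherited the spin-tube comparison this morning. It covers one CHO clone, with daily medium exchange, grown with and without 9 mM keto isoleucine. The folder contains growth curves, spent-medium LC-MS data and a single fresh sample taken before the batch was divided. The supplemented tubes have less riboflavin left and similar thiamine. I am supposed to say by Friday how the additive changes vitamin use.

I cannot call that uptake yet, because the fresh sample predates the additive. Keto isoleucine can deplete riboflavin without cells, and steady thiamine is no reassurance, since it barely changes despite forming adducts. Half or more might be missing, though the evidence is thin. I will remake both media, assay riboflavin against a labeled standard, and incubate cell-free tubes for one exchange interval. Each culture gets compared with its own blank. If the media differ, I will restore riboflavin and recheck growth before attributing anything to the additive.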